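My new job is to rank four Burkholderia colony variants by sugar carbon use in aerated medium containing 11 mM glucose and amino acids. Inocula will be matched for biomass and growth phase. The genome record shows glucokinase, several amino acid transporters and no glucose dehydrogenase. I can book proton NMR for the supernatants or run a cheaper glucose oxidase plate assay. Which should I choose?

Unequal starting cultures would be the usual objection, but the matched inocula cover that.

What bothers me is inferring where something went from the fact that it is gone. A subtraction lumps every fate together and awards them all to the one I care about. Lettuce growers overestimate manganese uptake like this: much leaves the tank solution without entering the crop, possibly by precipitating.

For my glucose, the other fate is oxidation to gluconate in the medium. The plate assay would score that as eaten, although all six carbons remain, and I could put the strongest oxidiser first while it consumes the least.

It is tempting to dismiss this from the genome record, but Burkholderia with no assigned glucose dehydrogenase still builds up gluconate, to roughly 30–90% of the supply according to variant, and uses it afterwards. So I'll book the NMR and add an internal standard. I'll run fresh medium and a time course with extra points near glucose depletion, total the glucose, gluconate and any 2-ketogluconate, and multiply the decrease by six.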